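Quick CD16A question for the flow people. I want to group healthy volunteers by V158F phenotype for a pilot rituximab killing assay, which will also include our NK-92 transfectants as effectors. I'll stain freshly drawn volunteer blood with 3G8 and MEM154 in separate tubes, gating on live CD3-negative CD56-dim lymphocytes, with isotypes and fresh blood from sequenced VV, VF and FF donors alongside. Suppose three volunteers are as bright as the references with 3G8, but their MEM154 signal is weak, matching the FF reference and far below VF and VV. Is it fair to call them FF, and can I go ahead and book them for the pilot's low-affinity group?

Both antibodies are reporting on the same receptor, but they see it differently. 3G8 binds CD16 with either residue at position 158, whereas MEM154 binds the valine form much better. Weak MEM154 staining could thus mean either phenylalanine or too little receptor, and the question is whether anything between the vein and the cytometer could confuse the two.

Could CD16A have been shed? NK cells lose it on activation and with rough handling or storage, but that would lower 3G8 staining too. Your blood is fresh and these volunteers are as bright as the references. The same observation argues against low expression, or heavy occupancy by plasma IgG, as the explanation.

Could the signal come from the wrong cells? Neutrophils carry abundant CD16B, and some monocytes carry CD16A, but the live CD3-negative CD56-dim lymphocyte gate excludes them. Neutrophils and soluble CD16 can also soak up antibody in whole blood. Yet the reference blood contains those sinks as well, and its VF and VV cells still stain clearly. Competition between the two clones is impossible in separate tubes.

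Would the assay miss a single V allele? The sequenced VF donor tests exactly that, and your three fall far below it while matching FF. The bright references also show that the MEM154 reagent works. A rare epitope variant or unusual allele dosage could still make a phenotype differ from its genotype, but nothing here points to either, and that small possibility does not justify sequencing before a pilot grouped by phenotype.

Finally, do the NK-92 transfectants complicate the assignment? They enter only as effectors in the killing assay. Your calls compare primary NK cells with primary NK cells, so however the transfectants express or display their receptor, they have no bearing on this classification.

It is fair to record the three as FF by phenotype. Go ahead and book them for the low-affinity group.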